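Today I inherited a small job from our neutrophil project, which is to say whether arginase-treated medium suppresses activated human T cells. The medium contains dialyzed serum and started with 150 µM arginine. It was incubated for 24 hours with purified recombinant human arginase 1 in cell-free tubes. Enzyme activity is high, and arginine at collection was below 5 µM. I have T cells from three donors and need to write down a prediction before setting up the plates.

Does the 24-hour incubation give me any reason to doubt suppression? It would if living neutrophils had conditioned this medium. They release a small stimulatory factor within minutes, and their arginase usually takes two to three days to outweigh it, so an early harvest can increase proliferation despite high enzyme activity.

These tubes held purified enzyme, with no cells to release that factor, and the arginine is already nearly gone. The ordinary prediction holds, and I expect strong suppression. There is no need for a conditioning time course.

I'll activate each donor's T cells for 48 hours in treated medium and in medium incubated with enzyme buffer alone, with arginine-free medium as a reference. After a 16-hour labeled thymidine pulse, I'll divide the treated counts by that donor's buffer control counts. To confirm the cause, I'll include treated medium with arginine restored and 1 mM nor-NOHA added to block the remaining enzyme. That should bring proliferation back to about control, in which case I'll report suppression through arginine depletion.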